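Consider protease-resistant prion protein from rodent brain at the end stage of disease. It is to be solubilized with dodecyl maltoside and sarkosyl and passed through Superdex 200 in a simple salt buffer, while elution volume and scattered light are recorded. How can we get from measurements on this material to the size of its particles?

Column calibration assumes that elution volume is Ve = V0 + K × Vi, where V0 is the void volume, Vi is the pore volume and K is the fraction of it a particle can enter. Sticking adds an unknown delay, giving Ve = V0 + K × Vi + D. Some of these prions do stick without detergent in the eluent, and large multimers then emerge near albumin. One reading cannot determine both K and D.

Scattering adds contributions from everything present, each proportional to mass concentration × molar mass × the squared refractive-index increment. Micelles also emerge near albumin and can outweigh dilute protein in that sum. Injecting detergent alone reveals their term.

Sedimentation involves no resin, so D disappears. Its coefficient is s = M(1 − vρ)/(Nf), with molar mass M, partial specific volume v, solvent density ρ, Avogadro's number N and friction coefficient f. Comparison with standards therefore bounds mass, given assumptions about shape and density.

The answer must be measured for each preparation, since labs disagree and small oligomers can dominate after in vitro amplification. Size this load and its column peak on velocity gradients against 15–665 kDa standards.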